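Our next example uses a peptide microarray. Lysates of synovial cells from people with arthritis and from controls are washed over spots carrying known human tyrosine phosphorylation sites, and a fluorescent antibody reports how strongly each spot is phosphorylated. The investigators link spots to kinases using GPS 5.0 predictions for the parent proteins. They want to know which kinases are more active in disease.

Measure overlap between the kinases' lists before you choose a threshold. With these tyrosine models, stricter settings make even distant relatives look more alike, perhaps because their top scores converge on well-studied sites. At false-positive rates of 15%, 9% and 4%, divide each pair's shared spots by their combined distinct spots. Count the kinases that reach about one half with any partner. Take the setting with the fewest, provided enough spots remain, and expect it to be 15%. Report unresolved kinases together, and measure again for any other predictor or kinase class.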